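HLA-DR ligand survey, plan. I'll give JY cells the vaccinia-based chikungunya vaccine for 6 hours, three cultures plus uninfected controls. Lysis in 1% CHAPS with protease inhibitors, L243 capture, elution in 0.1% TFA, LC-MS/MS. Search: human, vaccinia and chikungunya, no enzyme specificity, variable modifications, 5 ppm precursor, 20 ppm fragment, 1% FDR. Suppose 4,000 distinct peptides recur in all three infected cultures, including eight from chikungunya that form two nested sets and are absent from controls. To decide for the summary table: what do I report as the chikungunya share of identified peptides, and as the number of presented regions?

Eight out of 4,000 is 0.2%, which is smaller than the 1% false discovery rate, so I first want to know whether those eight could be chance matches. Taken at face value, 1% allows about 40 wrong peptides, and a global rate doesn't guarantee the same reliability for a small subset.

However, chance matches should fall roughly in proportion to the sequence searched. Chikungunya contributes at most a few thousand residues against roughly eleven million human ones, so I'd expect on the order of 0.01 of those 40 errors to land there. Explaining all eight would take an excess of several hundredfold. Random errors also wouldn't gather into two overlapping families, whereas HLA-DR ligands naturally do, because the open-ended groove holds a core while the flanks are trimmed to different lengths.

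Could a host or serum peptide be consistently misread instead? That would recur across cultures, but it should usually appear in the uninfected controls too. An infection-induced peptide might escape that control, yet several length variants would each have to match overlapping chikungunya sequences at these mass tolerances. I find that very unlikely.

That leaves how to count. Nested peptides are distinct sequences, so they each belong in the numerator when the denominator is also distinct peptides. They are variants of the same presented stretch, though, so counting them as eight regions would overstate the breadth fourfold.

I'd report chikungunya as 0.2% of the distinct HLA-DR peptides identified in all three infected cultures (8 of 4,000), representing two presented regions, with none detected in uninfected controls. I'd list each region's source protein, coordinates and shared sequence, and footnote that the percentage counts peptide identities at 6 hours and does not measure the fraction of HLA-DR molecules they occupy.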